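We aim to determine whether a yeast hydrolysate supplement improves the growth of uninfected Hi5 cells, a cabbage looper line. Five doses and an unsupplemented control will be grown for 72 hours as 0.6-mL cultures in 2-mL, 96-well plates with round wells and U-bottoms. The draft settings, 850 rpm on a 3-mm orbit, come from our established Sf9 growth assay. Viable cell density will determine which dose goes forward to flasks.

The speed will be amended to 1,200 rpm before any dose data are collected. Hi5 cells are larger than healthy Sf9, and settling velocity rises with the square of diameter. Like Sf9 swollen by infection, they can sink at speeds that suit an ordinary Sf9 growth assay. At 850 rpm, poor suspension could limit growth and conceal a benefit of the supplement.

Because the recommended speed rests on one laboratory's experience, we will first run Hi5 at 1,000, 1,200 and 1,400 rpm, using 0.6 mL. As soon as the shaker stops, we will inspect for sediment and sample the upper liquid, then resuspend and sample again. An increase in count indicates settling. The final speed must leave no sediment, preserve viability and keep the seal dry.

Dose plates will be held under breathable seals at 27 °C and about 70% relative humidity. We will model log viable density against dose, with plate as a block, and include unsupplemented flasks as a reference. Scattered replicates will prompt another suspension check before any biological interpretation.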